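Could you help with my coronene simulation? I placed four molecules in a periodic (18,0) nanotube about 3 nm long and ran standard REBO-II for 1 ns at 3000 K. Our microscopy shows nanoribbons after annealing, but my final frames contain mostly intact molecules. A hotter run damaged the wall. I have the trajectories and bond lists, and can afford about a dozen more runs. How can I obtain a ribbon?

Raise β in the C–H attraction, B·exp(−βr), from 1.4344 to 1.54 Å⁻¹, keeping every hydrogen in the cell. Bound hydrogen is blocking fusion, and this lowers its bond energy to about 3.8 eV. Much weaker bonds leave the edges uncapped, so the carbon tends to curl into cages.

Spend eight runs on β = 1.50–1.57 in steps of 0.01, each for 1 ns at 3000 K. Select a product with many hexagons, a small mean distance from its best-fit plane, and roughly 0.3 bound hydrogens per guest carbon. Use the remaining runs to check other packings.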